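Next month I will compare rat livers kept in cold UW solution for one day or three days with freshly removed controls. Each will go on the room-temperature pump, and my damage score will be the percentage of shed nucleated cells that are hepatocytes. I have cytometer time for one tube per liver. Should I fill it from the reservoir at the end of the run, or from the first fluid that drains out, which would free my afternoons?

I need the reservoir. Early drainage would flatter my three-day livers, since its hepatocyte percentage runs about eightfold below that of one-day livers. The accumulated perfusate orders the groups properly, with fresh lowest and three-day highest.

Timing, volume and recirculation all differ between those samples, so I should adopt the procedure whole. I will divert the first 100 ml, then recirculate 400 ml of oxygenated, supplemented Williams Medium E portally for 3 hours at 21 °C. From that tube I will report both percentage and absolute hepatocyte count, because the percentage partly rises through fewer other cells being shed.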